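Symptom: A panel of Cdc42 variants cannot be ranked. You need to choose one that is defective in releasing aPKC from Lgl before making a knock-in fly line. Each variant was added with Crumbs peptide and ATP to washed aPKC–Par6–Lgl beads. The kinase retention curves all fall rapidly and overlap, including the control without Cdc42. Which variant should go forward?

Choose none from these curves. The stalled kinase may normally wait for regulators to help it shed ADP. Washing can remove that ADP, letting ATP bypass the very step at which the variants might differ.

Repeat the panel with beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Preincubate with 10 µM ADP until longer loading no longer reduces ATP-only release, and keep an unloaded portion for comparison. Without washing again, add 100 µM ATP, 100 µM Crumbs peptide, 100 µM GTPγS and 1.4 µM of each variant in a constitutively active background. Include parental Cdc42, buffer, ATP-only and regulator-only controls. Match the ADP:ATP ratio wherever both are present.

Sample over 15 minutes at 16 °C, normalizing kinase to Lgl and time zero. Once parental Cdc42 clearly outperforms the control lacking Cdc42, choose a well-folded variant that does not. This ranks disassembly activity, while a claim about exchange requires measuring ADP dissociation. Pursue lost partners, membranes or phosphatases if loading has no effect.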